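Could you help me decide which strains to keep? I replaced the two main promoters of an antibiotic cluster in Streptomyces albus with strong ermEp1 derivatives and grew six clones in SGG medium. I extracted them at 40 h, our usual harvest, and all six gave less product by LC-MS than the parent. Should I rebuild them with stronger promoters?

Nominally constitutive promoters can start production about half a day late and sustain it days longer, so 40 h may underrate your clones. Evidence for this is narrow, so check before rebuilding. Measure product and dry biomass in triplicate cultures, parent included, every 12 h for at least 96 h, adding samples between 12 and 30 h. Continue until production plateaus, then compare each strain's maximum. Follow each promoter with a reporter to measure timing, strength and balance between operons separately. Two strong promoters can yield less than one strong and one moderate.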